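Dear student,

A test that recognises one small part of its target may report nothing when the target arrives in another form. Consider a gene trap, which joins a gene's RNA to a fluorescent marker. Primers designed from the construct's map should find the intended product. But cells can splice at a hidden site and remove the primer's binding sequence, so a successfully trapped gene goes unidentified. Working on the designed form says little about the form that nature supplies.

That brings me to your plan.

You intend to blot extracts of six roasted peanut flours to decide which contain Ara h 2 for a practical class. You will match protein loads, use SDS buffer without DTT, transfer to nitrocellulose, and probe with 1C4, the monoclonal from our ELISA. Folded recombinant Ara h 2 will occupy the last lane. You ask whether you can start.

Your antibody is the primer, your recombinant is the product on the map, and the flours hold whatever nature supplied. If 1C4 overlooks that form, you will call an allergen-rich flour negative, with a handsome control to back you up.

As written, your plan invites this. On a non-reducing blot, 1C4 sees the recombinant but can miss roasted peanut Ara h 2 completely, whatever it does in ELISA. The reason is unknown. Unlike a sequence lost to splicing, though, recognition can be recovered, so you can keep your probe and reduce the samples.

Put 300 mM DTT in your 4× buffer, giving 75 mM in the samples, and heat at 95 °C for 10 minutes. Add a control lane with 2 µg of reduced natural Ara h 2, and score the flours only when its two bands appear near 16–18 kDa.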